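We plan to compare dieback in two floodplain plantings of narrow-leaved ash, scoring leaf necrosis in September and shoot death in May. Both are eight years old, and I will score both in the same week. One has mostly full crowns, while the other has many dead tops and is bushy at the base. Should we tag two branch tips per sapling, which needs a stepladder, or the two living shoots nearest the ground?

Most people would worry about inconsistent scoring, but one observer in one week largely takes care of that. My concern is that "nearest the ground" may select a different kind of shoot in each planting.

When a sampling rule picks up different subgroups in different places, the contrast between subgroups gets credited to the places. This happens with ancient dental plaque, where DNA from a sister species is mistaken for that of a familiar gum bacterium. A change in which species was sampled then passes for evolution.

Your low shoots would probably be ordinary branches in one planting and collar sprouts in the other. Sampling logic alone can't say which will fare better, but in common ash, limited field evidence suggests that very vigorous shoots with more than 20 leaves suffer much less necrosis and death, even on badly damaged saplings. Nobody knows why. If your species behaves likewise, the sicker planting could appear the healthier.

So take the stepladder. Tag the terminal shoots of two ordinary branches per sapling, recording origin, leaf count and crown dieback. Since the effect is only a suspicion in your species, tag some sprouts as well, and plot both outcomes against leaf count within each planting. Keep shoots with more than 20 leaves in a separate class, adjusting that cutoff to your data, and compare the plantings on ordinary shoots.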